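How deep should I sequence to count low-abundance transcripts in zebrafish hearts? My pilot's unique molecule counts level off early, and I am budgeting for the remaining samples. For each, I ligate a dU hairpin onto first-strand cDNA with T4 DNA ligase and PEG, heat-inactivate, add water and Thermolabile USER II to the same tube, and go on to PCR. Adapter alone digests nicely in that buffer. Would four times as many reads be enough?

Best answer: Your digestion happens in the same tube as the heated ligation. That mixture lets USER II open only around one ligated molecule in ten, which your adapter-only test misses. Deeper sequencing will mostly add duplicates.

For the remaining hearts, first purify the ligation on an RNA Clean & Concentrator column, sacrificing perhaps a tenth. Combine 16 µL of water eluate, 2 µL 10× CutSmart and 2 µL USER II (1 U/µL). Most hairpins open within 15 minutes at 37°C, especially with dU in the stem rather than the loop. Repurify, amplify, and choose depth from the new saturation curve.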